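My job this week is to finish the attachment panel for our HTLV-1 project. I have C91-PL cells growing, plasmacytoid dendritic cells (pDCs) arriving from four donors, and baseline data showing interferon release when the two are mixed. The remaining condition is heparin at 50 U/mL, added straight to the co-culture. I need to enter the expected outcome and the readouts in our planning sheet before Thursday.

I nearly wrote "inhibition," since HTLV-1 binds heparan sulfate. But these virions sit in an undisturbed surface matrix, probably sheltered from competition, and heparin's long chains may link that matrix to pDCs. My prediction is therefore more contacts, more interferon and little change in transmission. The basis is too slight to name a fold change, so I will add a titration. I will book three separate readouts: conjugate imaging at 4–5 hours, donor-paired interferon at 20–24 hours, and reporter T-cell infection. TLR7 agonist wells, with and without heparin, will check for altered pDC responsiveness.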